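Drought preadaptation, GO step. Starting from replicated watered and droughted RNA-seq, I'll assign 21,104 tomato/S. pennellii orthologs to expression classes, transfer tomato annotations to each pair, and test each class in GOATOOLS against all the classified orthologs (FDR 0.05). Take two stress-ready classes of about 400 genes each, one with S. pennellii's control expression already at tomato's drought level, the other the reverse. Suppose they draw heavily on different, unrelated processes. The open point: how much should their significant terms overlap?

GO enrichment works best when genes have reasonably informative annotations and the background represents the genes that could have entered the list. It is worth checking whether your ortholog pairs meet those conditions.

Tomato annotations are incomplete and often inferred from homology, and you are transferring them to another species. But these are close relatives, and most orthologs will retain their broad functions. Each pair also carries the same annotation whichever class it enters. Errors would have to place the same terms preferentially in both classes to create overlap, whereas missing annotations will mostly just cost you power.

The background could matter more. If you tested against the whole genome, both classes might look enriched for whatever distinguishes conserved, expressed genes from the rest. Using all classified orthologs removes most of that shared selection. Both classes may still favour well-measured, drought-responsive genes, but that would have to concentrate the same functions in both lists, which is unlikely to dominate if they really draw heavily on unrelated processes. Each class is only about 2% of the background, so neither appreciably distorts the other's comparison.

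Finally, GO terms are nested, and GOATOOLS normally propagates annotations to parent terms. Unrelated processes can therefore share an ancestor such as metabolic process. Those broad terms are also common in the background, so I would expect this to produce a few shared hits at most. The output includes depleted as well as enriched terms, so compare those marked as enriched.

You should see largely distinct sets of significant terms, with little or no overlap among specific processes and perhaps a few general parents in common. The classes contain different genes, and nothing in this design forces their terms to match. Extensive sharing of specific terms would be surprising under your assumption, and the analysis is reasonable as planned.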